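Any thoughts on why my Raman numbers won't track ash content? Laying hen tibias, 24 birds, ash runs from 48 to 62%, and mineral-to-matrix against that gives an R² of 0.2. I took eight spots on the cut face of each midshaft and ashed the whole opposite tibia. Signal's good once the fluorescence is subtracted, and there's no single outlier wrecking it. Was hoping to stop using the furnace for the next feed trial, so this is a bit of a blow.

Most likely it's a sampling mismatch. Raman measures local tissue composition, while whole-tibia ash also reflects the amounts of cortical and medullary bone, the ends and the marrow.

- Check your spot positions first. Medullary bone varies greatly between hens, so analyse it separately from cortex.
- Defat before ashing if you didn't, since marrow fat lowers ash percentage.
- Compare averages of four spots against the other four. If they disagree, take 20 to 30 across the cortex at a fixed orientation.

The deciding test is to ash a defatted, cortex-only ring from each scanned midshaft. If Raman tracks that, the mismatch is your explanation. Either way, I'd keep the furnace for this trial, or validate DXA against it, because hens can lose considerable cortex with little change in its composition.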